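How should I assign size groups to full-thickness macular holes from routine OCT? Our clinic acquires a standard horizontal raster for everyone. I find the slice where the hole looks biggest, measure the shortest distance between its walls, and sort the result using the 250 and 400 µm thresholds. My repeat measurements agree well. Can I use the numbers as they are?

Best answer: Sorting those numbers directly will put some holes one group too low, however repeatable they are. True size is the tightest gap along the hole's widest direction, which is usually oblique or vertical. Take centered radial scans and measure the waist in the widest section. For existing rasters, report the raw value, scan mode and probable group, allowing roughly 45 to 50 µm extra. Anything within about 40 µm under a threshold more likely belongs above it. This allowance is thinly validated, so check it by scanning some eyes both ways.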